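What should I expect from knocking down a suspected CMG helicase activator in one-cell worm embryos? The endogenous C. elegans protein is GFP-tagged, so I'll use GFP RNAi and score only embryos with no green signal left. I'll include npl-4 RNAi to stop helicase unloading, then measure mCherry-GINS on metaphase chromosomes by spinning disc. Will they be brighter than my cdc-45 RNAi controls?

Best answer: Poor knockdown is the usual suspect, but you're checking that in each embryo.

Your prediction does assume that an early difference survives until you look, and losses along the way can erase it. In pooled stem cell screens, potent differentiation factors act within a day, but their cells die or get outgrown, so late harvests miss them.

Your vulnerable population is assembled, unfired CMG. Depleting SLD-2, an activator, leaves little at mitosis despite earlier GINS recruitment, possibly through instability. Your embryos could therefore look just like the cdc-45 controls, and you might abandon a correct hypothesis.

Losing mitotic GINS doesn't demonstrate failed assembly. Drop npl-4 RNAi, add a histone marker, and follow the female pronucleus, beside the polar body, from the end of meiosis II. Pronuclear migration is too late. Expect prolonged condensation with either defect, but GINS should linger on those chromosomes if activation fails and be absent in your cdc-45 controls. Include mcm-10 deletion as an activation-delayed reference, and confirm that CDC-45 accompanies any persistent GINS.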